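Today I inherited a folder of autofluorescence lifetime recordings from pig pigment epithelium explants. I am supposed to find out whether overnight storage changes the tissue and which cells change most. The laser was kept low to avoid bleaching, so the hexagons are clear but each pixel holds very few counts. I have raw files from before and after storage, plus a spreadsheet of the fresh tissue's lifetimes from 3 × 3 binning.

I need more photons per decay, so I'll add up the raw histograms inside each whole cell, leaving off a one-pixel rim. Cells reaching 300 photons get a maximum-likelihood biexponential fit, with τm = a₁τ₁ + a₂τ₂ and amplitudes summing to one.

Can the spreadsheet be my baseline? No, because pooled fits can come out longer than binned ones, perhaps because they finally capture the slow tail. I would end up blaming storage for my own change of analysis. Both time points need refitting.

The evidence from human eyes is slim and other labs don't all agree, so I can't assume an offset in pig tissue. I'll run both analyses on identical files and subtract. Then I'll randomly discard photons down to 3 × 3 levels, which should shorten τm if counts are the cause, and see whether Bayesian fitting alters the gap.

Ranking cells by τ₂ is tempting, but components stay unreliable even after pooling. I'll use movement in phasor coordinates, the photon-weighted averages of cos(ωt) and sin(ωt), with ω equal to 2π times the repetition rate.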